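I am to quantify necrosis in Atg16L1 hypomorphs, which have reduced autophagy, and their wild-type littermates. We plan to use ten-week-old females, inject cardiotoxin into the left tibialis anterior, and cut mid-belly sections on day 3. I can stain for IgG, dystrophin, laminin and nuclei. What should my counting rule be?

Whichever stain I pick, I will be carrying a definition from ordinary tissue into unusual tissue. Populations that nobody considered when the definition was made can then satisfy it. In mouse colon, the standard markers for dendritic cells also capture atypical macrophages, swelling the count.

My equivalent would be a fibre that admits IgG without dying. If only mutants have those, I would blame their genotype for deaths that never occurred.

This line does have such fibres, sometimes across most of the section, and they apparently survive. Dystrophin won't help, since it moves inside them as well.

So I will set size and intensity references from each genotype's uninjured controls and classify whole sections blind. Positive fibres surrounded or invaded by infiltrate go down as necrotic. Positive fibres of normal size and shape, with peripheral nuclei and no infiltrate, go down as leaky. Because survival is only inferred, I will also request day 6 mice, and see whether that zone holds full-sized fibres with peripheral nuclei or small, centrally nucleated replacements.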